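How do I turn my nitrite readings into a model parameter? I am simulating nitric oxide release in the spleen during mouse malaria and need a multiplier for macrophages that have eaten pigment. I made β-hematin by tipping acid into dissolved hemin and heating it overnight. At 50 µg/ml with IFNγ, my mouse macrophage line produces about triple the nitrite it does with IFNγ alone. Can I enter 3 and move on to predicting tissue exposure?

Hold off, because that multiplier depends on your synthesis. Fast acidification favors clumped nanocrystals, which can roughly triple IFNγ-induced nitric oxide where an equal mass of parasite-sized synthetic crystals doubles it. Substituting 2 is also unsafe, since limited evidence suggests natural pigment can outperform acid-precipitated material of unmeasured size. Remake yours with stirring, dropwise acidification and 18 unstirred hours at 70°C. Confirm 0.8–1.0 µm crystals by scanning electron microscopy, then assay them beside natural pigment at equal heme doses. Base your parameter on nitrite with natural pigment plus IFNγ divided by nitrite with IFNγ alone.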